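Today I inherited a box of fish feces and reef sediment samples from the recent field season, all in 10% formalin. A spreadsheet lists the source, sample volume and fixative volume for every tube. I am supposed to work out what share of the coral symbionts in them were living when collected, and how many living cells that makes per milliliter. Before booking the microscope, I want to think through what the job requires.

Symbiodiniaceae that were alive on entering 10% formalin reportedly go on excluding trypan blue during a short stain, while those already dead take it up. So these tubes may still hold my answer. If I judged by intactness, I would count well-preserved dead cells and probably come out too high.

The evidence is narrow, and I cannot assume it covers long storage, so controls come first. I will fix healthy symbionts, heat-killed symbionts and known mixtures, matching the tubes' storage time as closely as I can. After identical processing, I need brown, blue and the expected proportions, respectively. I can adjust staining and homogenization against them, and will resort to intactness only if they will not separate.

For each tube, I will homogenize for about five seconds in the fume hood, pass the suspension through 120 µm and then 20 µm nylon mesh, and keep the filtrate. Adding 40 µL of 0.4% trypan blue to 60 µL of filtrate gives 0.16%. Every aliquot gets five minutes.

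Next come eight hemocytometer counts in brightfield with the 20× objective. I am looking for round cells about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body, confirmed at higher power. Shape tells me a cell is a symbiont, and color tells me its state at fixation.

My live fraction is brown/(brown + blue). For live density, I multiply the chamber's brown-cell concentration by the fixative dilution from the spreadsheet and by 5/3 for the stain. Tubes without symbionts enter density averages as zeros but have no fraction. Each fish or independent sediment sample is one replicate.

I will label the result "alive at fixation." It cannot measure survival through the gut, because fully digested cells are invisible, and showing growth would take unfixed material.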